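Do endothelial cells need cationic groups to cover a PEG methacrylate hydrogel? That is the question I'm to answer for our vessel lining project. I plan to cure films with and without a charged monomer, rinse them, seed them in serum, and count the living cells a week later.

Rinsed films can only tell me about films prepared that way. On neutral thiol–acrylate gels, dialysis plus ethanol inexplicably boosts live glioblastoma counts in serum about tenfold, erasing the advantage of charge. Whether my cells and material behave likewise is untested.

I'll dialyze half of each formulation, neutral included, in water for several days, then give it an hour in 70% ethanol. After washing and equilibrating both halves, I'll seed them together. A lasting gap I'll report as surviving treatment. If neutral films catch up, I'll treat every film before comparing recipes.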